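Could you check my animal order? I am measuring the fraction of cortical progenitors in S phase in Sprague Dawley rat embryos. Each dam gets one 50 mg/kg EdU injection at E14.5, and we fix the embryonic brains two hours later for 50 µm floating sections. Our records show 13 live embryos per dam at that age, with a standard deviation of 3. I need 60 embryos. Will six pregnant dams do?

Yes, six should do, and you can keep both your dose and your colony average.

That average can mislead when injected rats carry to term. EdU damages cells over subsequent divisions, so a single dose above about 25 mg/kg can leave fewer pups at birth. For such work, you would drop to 10 to 25 mg/kg before buying extra animals. You, however, collect after two hours, which is too soon for that delayed damage to shrink a litter.

1. Time the pregnancies consistently, counting the sperm-positive day as E0.5. Make sure your order covers six confirmed pregnancies.

2. Take the expected yield per dam, m, straight from your records. Here m is 13 and the standard deviation, s, is 3.

3. For roughly 95% assurance, find the smallest number of dams, n, for which n × m − 1.645 × s × √n reaches 60. Five dams give about 54 and six give about 66, so your order is right.

4. Inject 50 mg/kg as planned. Space the injections so that the dissections do not pile up and every litter gets the same two hours.

5. Permeabilize the sections. Freshly combine PBS, 5 mM copper sulfate, 1 mM THPTA, 30 mM sodium ascorbate and 25 µM fluorescent azide, in that order, and apply the mixture for 30 minutes. Complete any in situ hybridization beforehand.

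6. Check the first litter for a band of labeled nuclei in the proliferative zones near the ventricle, then process the rest. Record each embryo's mother, because littermates are not independent replicates.

You do not need a survival pilot or additional dams to cover EdU losses in this experiment.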